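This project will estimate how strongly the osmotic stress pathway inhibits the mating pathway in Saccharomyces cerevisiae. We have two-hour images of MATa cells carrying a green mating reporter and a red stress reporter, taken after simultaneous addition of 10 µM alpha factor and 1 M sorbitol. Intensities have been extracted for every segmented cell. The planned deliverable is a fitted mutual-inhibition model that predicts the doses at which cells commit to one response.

These intensities arise from both living cells and cells that died during treatment. Pheromone with 1 M sorbitol can kill about a third, and dead cells stop making reporter but may fluoresce red. A model fitted to every cell would interpret them as inhibition of mating, so fitting will wait for new data.

1. We will repeat the treatment with 0.75 M KCl, expecting several times less death. Because that expectation rests on one strain background, we will pilot untreated, pheromone-only, salt-only and combined cultures.

2. We will stain with 0.01% methylene blue before treatment, at two hours and at three hours, dividing blue cells by the total among several hundred. If combined-treatment death far exceeds about one in twenty at two hours, the controls will guide which dose we lower.

3. We will exclude dead cells using a criterion independent of both reporters, report the excluded fraction, and treat reporter-free cells identically to reveal spurious fluorescence.

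4. We will fit three-hour time courses from survivors, allowing for delayed induction, and infer commitment only if living cells form separate groups.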